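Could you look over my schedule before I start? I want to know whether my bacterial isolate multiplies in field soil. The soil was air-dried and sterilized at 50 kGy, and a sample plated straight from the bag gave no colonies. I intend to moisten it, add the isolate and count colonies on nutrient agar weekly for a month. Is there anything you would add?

Add replicate uninoculated vessels, moistened and incubated identically, and plate them at every sampling. Even 50 kGy can leave survivors too rare for your first test, which may multiply after wetting and be counted as your isolate. Keep the plates at least a week. Try this on the batch beforehand too, and if anything grows, autoclave all the soil in its final vessels and retest. During the experiment, confirm each colony type by strain-specific PCR. With blank controls and confirmed colonies, your counts are adequate. An unchecked rise does not establish that your isolate grew.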